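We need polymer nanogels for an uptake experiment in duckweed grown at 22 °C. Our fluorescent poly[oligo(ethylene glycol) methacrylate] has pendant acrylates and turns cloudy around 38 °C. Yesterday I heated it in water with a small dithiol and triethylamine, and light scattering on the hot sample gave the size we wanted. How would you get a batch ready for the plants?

You could end up reporting uptake of free chains as uptake of nanogels. Particles made that way may be barely crosslinked and dissolve at 22 °C, probably because the reagents stayed outside them.

Remake them with polymer (0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic triethylamine sharing one tetrahydrofuran solution. Add it promptly, dropwise, to three volumes of well-stirred deionized water at 70 °C, and heat for two hours, vented under a hood. Evidence for this recipe is narrow, so confirm that scattering persists and particles swell at 22 °C before purifying and dosing.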